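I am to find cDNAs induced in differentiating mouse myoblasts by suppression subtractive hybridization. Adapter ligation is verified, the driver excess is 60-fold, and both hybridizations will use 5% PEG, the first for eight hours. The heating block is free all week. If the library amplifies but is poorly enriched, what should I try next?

Most people would blame ligation, but that has been checked. My instinct is to hybridize much longer, which means pushing one step as far as it goes. Useful output often peaks before that. In yeast, overproducing the receptor that triggers a tagged protein's destruction can leave more of the protein, possibly because surplus receptor holds target and machinery apart.

Here, extra time improves subtraction but spends the single strands that must later pair into amplifiable, two-adapter hybrids. Beyond roughly 18 hours, I could get no library at all.

A long first step pays only if I drive the second harder. I'll run 45 hours at 68 °C, combine the samples without denaturing, and add 2.5 µl of 55% PEG per 10 µl. Reaching 15% restarts annealing by raising effective concentrations. After another 24 hours, I'll fill in the ends and amplify.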